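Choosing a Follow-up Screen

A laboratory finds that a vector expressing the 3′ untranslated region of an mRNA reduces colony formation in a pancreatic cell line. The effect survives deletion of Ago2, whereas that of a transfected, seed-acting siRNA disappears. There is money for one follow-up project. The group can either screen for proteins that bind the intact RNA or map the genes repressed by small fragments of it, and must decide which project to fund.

The protein screen looks like the clear choice, but only if RNA interference (RNAi) has been excluded. It has not. All four Argonautes can repress targets through seed pairing, and an Ago2 knockout that ignores transfected siRNA may still respond to vector-encoded shRNAs. The spending decision should therefore wait for a small calibration experiment.

Express two or more established seed-acting shRNAs and a scrambled control, matching the test construct in vector, selection and duration. Verify expression. Within each genotype, divide the colony count for each construct by that of its negative control. Rescue appears as a ratio that returns toward one in the knockout.

The shRNA ratios govern the decision. If they show rescue and the untranslated region does not, the evidence weighs against RNAi and favors the protein screen. If they remain low, the data show only that Ago2 is dispensable in this line, which favors neither project.

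In that event, delete Ago1 and Ago3 as well and recalibrate. Measure Ago4, since it may increase and could sustain repression. Examine another cell line, where dependence on Ago2 may differ. Do not substitute cells lacking Drosha or Dicer, in which fragments can still load and seed effects may even strengthen.

Before funding target mapping, capture all four Argonautes with the TNRC6-derived T6B peptide and sequence the bound RNAs alongside an empty-vector sample. Calculate the share of all reads that are construct-derived and 18–25 nucleotides long, identify their seeds at positions 2–7, and test whether abundant species reduce colony formation as siRNAs. Where seed-toxicity scores exist, comparing enriched with depleted endogenous RNAs adds correlative evidence.

The discrepancy between delivery routes rests on few RNAs in one cell background, and findings elsewhere are mixed. Readers should test for it in their own line by keeping the transfected siRNA alongside the shRNAs.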